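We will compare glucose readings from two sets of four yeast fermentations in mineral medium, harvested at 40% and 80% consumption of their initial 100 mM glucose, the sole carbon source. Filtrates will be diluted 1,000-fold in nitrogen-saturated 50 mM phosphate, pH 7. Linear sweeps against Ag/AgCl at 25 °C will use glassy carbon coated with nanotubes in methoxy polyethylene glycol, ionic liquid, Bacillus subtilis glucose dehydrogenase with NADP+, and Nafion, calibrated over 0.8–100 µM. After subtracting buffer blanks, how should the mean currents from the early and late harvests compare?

Following the glucose from the flask, 40% consumption leaves 60 mM and 80% leaves 20 mM. The consumed portion has become cells, carbon dioxide, ethanol and some glycerol. Filtration removes the yeast and stops further uptake, while dissolved glucose passes through. Dilution then gives 60 and 20 µM, both inside your calibration. The enzyme uses the beta anomer, but its equilibrium share is the same in samples and equilibrated standards.

At the electrode, glucose crosses the Nafion and is oxidised to gluconolactone, producing NADPH, whose reoxidation supplies the current. Oxygen is not required, so nitrogen saturation costs you no signal.

What else comes through that a buffer blank would miss? Ethanol is the main candidate, at roughly 70 µM early and 140 µM late after dilution. It would need to give a sizeable fraction of glucose's response per mole to distort the comparison. However, glucose dehydrogenase does not appreciably oxidise it, and its direct oxidation on carbon at neutral pH is very slow. Other electroactive metabolites should be scarce in mineral medium and are also diluted a thousandfold, as are the acids that might otherwise shift the pH.

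The early harvest should therefore give the larger mean oxidation current, about three times the late one, given a linear calibration with a near-zero intercept after blank subtraction. If your calibration has an offset or curvature, the current ratio will differ somewhat, but the converted readings should still be about 60 and 20 mM in the original filtrates.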